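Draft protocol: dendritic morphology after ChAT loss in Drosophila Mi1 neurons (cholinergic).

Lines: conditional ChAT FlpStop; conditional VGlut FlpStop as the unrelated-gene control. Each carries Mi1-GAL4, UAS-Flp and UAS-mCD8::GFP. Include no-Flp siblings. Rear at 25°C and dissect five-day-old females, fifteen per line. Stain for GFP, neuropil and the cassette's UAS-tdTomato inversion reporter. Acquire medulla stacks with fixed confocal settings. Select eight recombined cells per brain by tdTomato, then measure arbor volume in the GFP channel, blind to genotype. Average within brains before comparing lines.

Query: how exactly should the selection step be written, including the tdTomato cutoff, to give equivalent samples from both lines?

A shared cutoff assumes that tdTomato reports inversion equally well in both lines. The cassette is the same, but it sits in different genes. ChAT is active in Mi1, whereas VGlut should be largely silent there, and repressive chromatin could make a UAS reporter inside it dim or patchy. Recombined control cells could therefore look negative. I can't be sure how large this effect is, but I wouldn't assume it away.

How many cells should really be unrecombined? There are roughly 750 Mi1 cells per optic lobe, and GAL4 supplies Flp continuously for days to drive an effectively one-way inversion. I expect most to have flipped by day five, although accessibility could also affect that rate. Selecting red cells would then gain little in genotype purity while potentially sampling most ChAT cells and only an unusual minority of controls.

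That matters because GFP and tdTomato share a driver. Controls bright enough to pass may have especially high GAL4, hence brighter GFP and larger apparent volumes at fixed settings. This could mimic shrinkage after ChAT loss. Blinding and averaging would preserve that bias, and separate cutoffs or matched percentiles would not establish equivalence. The no-Flp siblings define background, but cannot reveal how dim a recombined cell can be.

So I would use no tdTomato cutoff, and write: "With genotype concealed and the tdTomato channel hidden, select eight GFP-positive Mi1 arbors per brain at randomly chosen columns within a predefined medulla region. Apply identical traceability criteria to all groups, including no-Flp siblings. Record tdTomato only after measurement, and exclude no cell on that basis."

Beforehand, I would confirm that inversion is high in both lines by orientation-specific quantitative PCR on sorted GFP-positive cells. If it is incomplete, the comparison estimates a diluted population effect and should be reported that way.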